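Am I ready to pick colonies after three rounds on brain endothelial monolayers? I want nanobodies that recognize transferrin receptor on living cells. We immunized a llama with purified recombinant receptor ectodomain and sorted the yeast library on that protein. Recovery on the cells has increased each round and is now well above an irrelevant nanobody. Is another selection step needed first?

A hasty answer would send you back to subtract on decellularized matrix, costing you a week of plate preparation plus repeat rounds for no clear gain. That precaution matters when a library was raised or sorted on tissue-derived membranes, such as brain microvessel preparations. Those can carry extracellular matrix and enrich clones that later stick to the matrix deposited by a monolayer. An irrelevant nanobody cannot distinguish them from cell binders.

Your immunization and sorting both used purified recombinant ectodomain, so neither supplied tissue matrix. Rising recovery over the control can therefore be read in the ordinary way, as enrichment of clones that bind the cells.

Go ahead and pick colonies. Sequence them, retest the unique clones on monolayers beside your irrelevant nanobody, and express the positives as soluble proteins. Confirm that they bind both the ectodomain and live cells, and that cell staining falls when the receptor is knocked down. Nothing you describe calls for another selection step.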